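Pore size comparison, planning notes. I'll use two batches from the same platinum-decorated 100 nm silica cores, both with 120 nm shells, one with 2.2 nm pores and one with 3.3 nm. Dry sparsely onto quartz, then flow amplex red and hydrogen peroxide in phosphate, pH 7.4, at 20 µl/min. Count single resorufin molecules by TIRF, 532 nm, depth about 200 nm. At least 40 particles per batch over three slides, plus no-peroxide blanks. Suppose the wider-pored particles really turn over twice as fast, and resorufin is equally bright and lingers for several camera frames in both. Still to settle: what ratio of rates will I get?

I should get a ratio of about 2, with the 3.3 nm pores faster.

The measured rate is the true turnover rate multiplied by the fraction of product molecules detected, so the ratio survives if that fraction is the same for both batches. Could the shallow illumination favour one? Each particle is about 340 nm across, and its platinum sits roughly 120 to 220 nm above the quartz. With a 200 nm decay depth, excitation there is roughly 55% to 33% of the surface intensity. I may therefore miss some dimmer events on the upper side of the core. But the cores and shell thicknesses are identical, so the platinum sits at the same heights in both batches and that loss cancels. Contact with the slide likewise obstructs a similar small patch of each shell.

Pore width could still bias the count if product were dimmer in one shell or escaped too quickly to register. Here resorufin is equally bright and stays for several frames in both, so it is equally countable, with each burst scored once. Sparse deposition keeps particles separate, flow supplies the same reagents and removes released product, and the blanks give the background to subtract.

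Forty or more particles per batch over three slides should resolve a twofold difference despite ordinary particle-to-particle scatter. Absolute rates may run somewhat low, but the wide-to-narrow ratio should come out close to 2:1.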